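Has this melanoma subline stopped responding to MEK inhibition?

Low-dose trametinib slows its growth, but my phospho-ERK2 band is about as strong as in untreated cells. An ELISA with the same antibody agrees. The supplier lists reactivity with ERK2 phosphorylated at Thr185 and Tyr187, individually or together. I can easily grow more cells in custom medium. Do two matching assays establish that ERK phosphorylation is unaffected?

A peptide with two phosphates weighs 79.97 Da more than the same peptide with one, even when an antibody binds both. Your assays share that antibody, so both could miss a decline in doubly phosphorylated ERK2 offset by more singly phosphorylated protein. Whether that happens in your subline is unknown, but the mass difference lets you check.

Grow light control cultures and Lys8/Arg10-labelled cultures for trametinib treatment. Mix the lysates equally by protein, then denature, reduce, alkylate and digest with trypsin, which keeps these sites together. After desalting, enrich the peptides on beads carrying your antibody, having checked that it still binds after digestion. Separately capture an unmodified ERK2 peptide.

Acquire MALDI spectra, confirm the identities and pair each light peak with its heavy partner. For each phosphoform, corrected fold change = (heavy/light for that form) ÷ (heavy/light for the unmodified peptide). Repeat with the labels reversed.

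If the double form drops, the drug is affecting ERK despite the steady band. You would need MS/MS to say which residue remains phosphorylated in the single form.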